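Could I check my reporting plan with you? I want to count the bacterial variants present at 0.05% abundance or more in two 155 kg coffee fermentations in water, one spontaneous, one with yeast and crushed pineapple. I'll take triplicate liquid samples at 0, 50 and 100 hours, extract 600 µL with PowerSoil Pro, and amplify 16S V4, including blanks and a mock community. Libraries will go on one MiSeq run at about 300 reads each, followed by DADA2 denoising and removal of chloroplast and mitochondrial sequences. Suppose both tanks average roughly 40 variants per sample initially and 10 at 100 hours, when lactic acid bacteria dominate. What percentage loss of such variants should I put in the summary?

The arithmetic from 40 to 10 gives 75%, but I first need to know whether these libraries can see a variant at 0.05%. With 300 reads, one read represents 0.33%, and a variant at the threshold contributes 0.15 reads on average. It has about a 14% chance of appearing at all and a 1% chance of appearing twice, which DADA2 normally requires at a minimum. Reliable detection starts at roughly 1.5 to 2%, some thirty to forty times your threshold.

Would the undercount cancel in a ratio, given equal depth? It would only if I missed the same fraction of variants at both times. Initially, reads are spread across many organisms. If lactic acid bacteria later take, say, 95% of them, only 15 reads remain for everything else. Fifty variants could each persist at 0.1%, all meeting your definition, and nearly all would go unreported. Rising dominance could therefore produce your whole decline without any fall in the number above 0.05%. A real fall is plausible, but these counts cannot size it.

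I also doubt that usable depth will be equal, since coffee and pineapple contribute chloroplast and mitochondrial reads in proportions that can vary with tank and time. Rarefying would equalise the totals, but neither that nor the blanks and mock community can recover unsampled variants.

So I would put no percentage loss in the summary from this design. It supports only a shift to lactic acid bacterial dominance, with fewer variants detected at very shallow depth. To answer your question, I would aim for roughly 50,000 bacterial reads per sample after filtering, giving about 25 reads at the threshold. Your 18 samples and controls should fit comfortably on a standard MiSeq run. Then apply the 0.05% cutoff and calculate the change for each tank.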